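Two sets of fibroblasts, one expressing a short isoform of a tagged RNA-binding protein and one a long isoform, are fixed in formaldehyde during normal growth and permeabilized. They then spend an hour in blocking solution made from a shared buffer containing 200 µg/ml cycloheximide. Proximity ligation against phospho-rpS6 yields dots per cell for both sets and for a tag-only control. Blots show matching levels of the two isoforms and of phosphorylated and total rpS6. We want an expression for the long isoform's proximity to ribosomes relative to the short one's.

Begin with how a dot arises. Two antibody probes lie close enough to template a DNA circle, which is amplified into a visible spot. Let N be the number of neighboring target pairs in an undisturbed cell, r the fraction remaining after any treatment before fixation, e the efficiency of capture and detection, and B the background. While spots remain separate, the mean count is approximately

D = e × r × N + B.

The factor r needs attention when living cells receive an elongation inhibitor. Emetine, or cycloheximide at 200 µg/ml for an hour, can reduce a regulator's association while eIF2α becomes phosphorylated, indicating initiation arrest. We could not then assume that r was one, or even equal between isoforms.

Here the cells met cycloheximide only after fixation and permeabilization. Translation and signaling had ended, and the proteins were already crosslinked. There was no live treatment, so r = 1 and the ordinary calculation follows.

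1. Estimate B as the mean dots per cell in the tag-only control, processed and imaged alongside the samples.
2. Subtract it from each isoform's mean, giving D(long) − B = e × N(long) and D(short) − B = e × N(short).
3. Take e as common to both. This is reasonable with the same antibodies and imaging settings, provided the tag is similarly accessible on each isoform.
4. Divide to cancel e, giving N(long)/N(short) = [D(long) − B]/[D(short) − B]. The denominator must be clearly above zero for the ratio to be stable.
5. Calculate this ratio for each independent preparation, and report its average and spread.

A value near one indicates similar proximity, while a lower value indicates fewer neighboring pairs for the long isoform. The matching blots make epitope abundance an unlikely explanation for a difference. The existing counts can be used without any correction for the drug.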